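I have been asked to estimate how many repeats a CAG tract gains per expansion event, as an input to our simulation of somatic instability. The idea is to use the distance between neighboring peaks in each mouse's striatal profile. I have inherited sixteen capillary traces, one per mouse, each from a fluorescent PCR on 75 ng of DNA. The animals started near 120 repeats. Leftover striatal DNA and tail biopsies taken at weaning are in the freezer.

The usual route would be to fit each trace and subtract adjacent peak positions, but that treats every bump as a property of the mouse. Even with 10,000 genomes in the tube, local peaks can move and change height between PCRs, perhaps because few long templates get started. I could end up simulating the gaps between chance bumps. Direct evidence for this variation is slim, so I need to measure it here.

1. I will run about eight independent PCRs on each of three representative samples. Injecting one product repeatedly will isolate the instrument's contribution.

2. I will then run at least three to five PCRs for all sixteen mice, each with its own capillary run. This matters most, since a pilot cannot verify another animal's peaks. Those counts are only a starting point. If the pilot standard deviation s were 1.5 repeats and I wanted a standard error d of 0.5, I would need n = (s/d)² = 9.

3. The tails will give me inherited lengths and baseline widths, probably a standard deviation near two repeats. I must not count stutter teeth as populations.

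4. I will normalize each trace to its total area and add Gaussians to the envelope until about 98% is explained.

5. I will match components within each mouse, using a tolerance well below their spacing, and record mean position, height and area, standard deviations, and detection counts. Peaks that come and go, or vanish on averaging, get flagged.

6. I will repeat some samples at 225 ng, where real peaks should stay put. Known mixtures of two lengths will show how much longer alleles are underrepresented.

Only then will I calculate spacings between reproducible neighbors and carry their uncertainty into the simulation, noting that equating spacing with event size is an assumption. A regular pooled spacing would not validate any individual peak. If few peaks survive, I will hand over averaged distributions and expanded fractions and say that peak spacing cannot supply the step size.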